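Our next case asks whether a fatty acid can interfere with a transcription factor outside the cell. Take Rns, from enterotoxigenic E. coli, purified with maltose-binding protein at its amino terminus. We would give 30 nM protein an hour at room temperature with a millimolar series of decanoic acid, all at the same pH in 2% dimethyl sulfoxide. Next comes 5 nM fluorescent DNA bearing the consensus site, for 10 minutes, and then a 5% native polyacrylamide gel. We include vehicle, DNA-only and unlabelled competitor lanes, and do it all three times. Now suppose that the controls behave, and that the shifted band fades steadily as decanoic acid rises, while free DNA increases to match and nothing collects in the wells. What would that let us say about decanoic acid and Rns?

I picture the protein first spending an hour, very dilute, at room temperature. AraC-family regulators can be poorly soluble, so it might lose activity or stick to the tube. But it has maltose-binding protein helping it stay dissolved, and the vehicle sample endures the same wait, pH and solvent and still binds DNA. The wait alone cannot explain a loss that tracks the dose.

During that hour, it also meets an enormous excess of an amphiphile. Could it simply be unfolded by soap? Near neutral pH, the compound is mostly decanoate, a short-chain, weak detergent that needs roughly tens of millimolar or more to form micelles, although other aggregates can appear earlier as pH falls. At a few millimolar in clear solution, I would not expect wholesale denaturation. The clear wells and recovered free DNA argue against trapped complexes, though they cannot report on protein that never binds the probe. I would become concerned mainly if fading required cloudy samples or much higher concentrations.

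Next, the protein meets DNA with the fatty acid still present, and only in the gel do they separate. Negatively charged decanoate has little reason to coat DNA, and losing the ligand during the run would, if anything, let binding recover. Every lane experiences the same electrophoresis, so I see no likely way for that step to manufacture the trend.

I would conclude that decanoic acid directly inhibits sequence-specific DNA binding by the purified Rns fusion in a dose-dependent way, without needing other cellular components. Rns is the likely target, since the tag does not recognise the DNA. The gel does not identify a binding pocket, give a ligand affinity or prove that this happens in cells. An unrelated DNA-binding protein tested across the same series would establish how selective the effect is.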